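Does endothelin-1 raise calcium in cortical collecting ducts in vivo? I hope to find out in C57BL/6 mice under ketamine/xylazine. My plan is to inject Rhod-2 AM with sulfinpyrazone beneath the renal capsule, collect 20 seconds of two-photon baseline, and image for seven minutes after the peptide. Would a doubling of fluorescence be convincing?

No. Some loaded duct cells roughly triple in fluorescence spontaneously, and a 20-second baseline could easily miss that activity. Your injection would also leave the ducts almost without label, despite the sulfinpyrazone.

Load them by micropuncturing a superficial tubule or the tissue next to it, running in 10 µM Rhod-2 AM at 5–10 nl/min for 15–20 minutes. Pick bright duct cells, extend the baseline to seven minutes, and treat separate mice with vehicle. Credit endothelin-1 only if peaks grow larger or more frequent relative to baseline than they do in those controls.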